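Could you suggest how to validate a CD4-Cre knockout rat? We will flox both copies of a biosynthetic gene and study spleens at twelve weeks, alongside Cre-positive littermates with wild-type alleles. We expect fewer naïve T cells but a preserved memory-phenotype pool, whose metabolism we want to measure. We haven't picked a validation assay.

Cre toxicity is the usual worry, but your Cre-positive littermates control for that. I'm more interested in your choice to study whatever survives a harmful change. Survival enriches for any cells that the change never reached, especially when they can multiply into the vacancies.

Your preserved pool could therefore descend from a few undeleted T cells, and its normal metabolism would wrongly suggest that memory cells can do without the gene. In rats this is only a suspicion. In CD4-Cre mice that lose naïve cells, however, escapees can fill the CD44-high compartment early in life without even changing its frequency.

So validate subset by subset. Using rat-appropriate markers, sort naïve, central memory and effector memory phenotypes from both CD4 and CD8 cells at twelve weeks. Test each by genomic PCR for floxed and deleted alleles, and quantify mixtures by qPCR. Measure metabolism only where deletion is confirmed, and report any pool that keeps the gene as replacement of failing mutants.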